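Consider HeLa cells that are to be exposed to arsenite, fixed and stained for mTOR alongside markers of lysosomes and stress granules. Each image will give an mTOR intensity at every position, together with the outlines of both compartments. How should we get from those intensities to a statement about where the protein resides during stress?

The natural first move is to take one knockdown-validated antibody and compare its signal with each marker. But fluorescence requires both that protein be present and that the antibody bind it there. Roughly:

Signal in a compartment = mTOR present × that antibody's detection efficiency there + background.

A dark compartment can therefore mean either little protein or poor detection. Knockdown cannot separate these, since it tests only signal that was visible to begin with.

The ambiguity matters in arsenite-stressed HeLa cells, where 7C10 stains late endosomes and lysosomes and another mTOR antibody stains stress granules. Different parts of mTOR may be accessible in the two places, though that is only a possible explanation.

It follows that each compartment should be examined with an antibody known to stain it. Pair 7C10 with LAMP1, and an antibody reported to show granule mTOR with TIAR. To make the antibody the only variable, use separate sister coverslips with identical stress and fixation, and put both markers on each. Then state the result as pairs, each giving a location and the antibody that revealed it.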